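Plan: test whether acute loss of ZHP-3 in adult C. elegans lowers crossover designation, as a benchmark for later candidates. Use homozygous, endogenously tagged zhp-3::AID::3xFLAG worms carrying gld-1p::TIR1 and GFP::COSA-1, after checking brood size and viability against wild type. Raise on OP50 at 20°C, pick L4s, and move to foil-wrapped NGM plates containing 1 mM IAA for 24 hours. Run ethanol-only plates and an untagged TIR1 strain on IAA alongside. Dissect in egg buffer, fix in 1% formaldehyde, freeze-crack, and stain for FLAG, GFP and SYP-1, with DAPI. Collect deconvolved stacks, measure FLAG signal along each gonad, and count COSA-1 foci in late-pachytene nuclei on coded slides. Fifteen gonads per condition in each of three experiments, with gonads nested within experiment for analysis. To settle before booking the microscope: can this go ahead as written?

What matters most is where the nuclei you score were when ZHP-3 disappeared. Germline nuclei move along the gonad at roughly one row per hour, and auxin-induced degradation usually takes only a few hours at most. Nuclei in late pachytene after 24 hours should therefore have been in earlier prophase when depletion took hold, before bright COSA-1 foci mark designated sites. The earliest meiotic cells in the L4 will have moved on, mostly as sperm. There is little risk that your counts will be dominated by crossovers designated before treatment.

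Next is whether depletion persists. The worms remain on IAA throughout, foil limits its breakdown by light, and gld-1p supplies TIR1 in the germline. Dissection and fixation allow only minutes without auxin, too little to rebuild ZHP-3 and establish new foci. Measuring FLAG along each gonad will show whether protein lingers in the region you score. Treatment begins in late larvae, but the scored nuclei reach designation in the adult, which suits your question.

Fewer foci could also reflect failed synapsis or mistaken staging. ZHP-3 is not needed to assemble the synaptonemal complex, however, and SYP-1 lets you confirm that it is intact. Crossover failure can prolong earlier pachytene features, but DAPI morphology and position just before diplotene let you locate the appropriate nuclei independently of COSA-1. Staining for GFP also removes dependence on native fluorescence surviving fixation.

Finally, the tag or basal TIR1 activity could weaken ZHP-3 without auxin. Your brood and viability checks, together with the expected six foci per nucleus on ethanol plates, would expose that. The untagged TIR1 strain on IAA covers effects of the compound itself.

I am fairly confident that none of these risks would undermine the benchmark, and I would expect a marked fall in COSA-1 foci if depletion is effective. Go ahead as written and book the microscope.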